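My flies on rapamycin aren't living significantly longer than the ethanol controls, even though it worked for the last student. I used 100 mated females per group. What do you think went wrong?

My best bet is that your flies are getting less active drug than the last student's did. With 100 per group you should usually detect a 10 to 15% extension, though you could easily miss 5%. I'd check these in order:

- The drug may be degraded or underdosed. Make fresh ethanol stock, store aliquots at -20°C and mix thoroughly into food below 60°C. The usual final concentration is 200 µM, with matched ethanol in controls. Keep food cold and dark, and flip every two to three days.
- The food or flies may differ. The response depends on diet and genetic background, so match the previous student's stock, yeast and recipe.
- Other deaths may be masking the benefit. If your controls died earlier than theirs, look for sticky or dry food, bacterial slime, crowding or incubator drift.
- The effect may be real but small. If the curves separate in the right direction, repeat with 150 to 200 per group.

The quickest test is to feed young females your current food, food with newly bought rapamycin, or ethanol food for a week, then count eggs over 24 hours. Active rapamycin clearly reduces laying. If only the new drug works, replace yours. If both work, look at husbandry and numbers. If neither does, try 400 µM and the previous student's exact stock before another lifespan.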